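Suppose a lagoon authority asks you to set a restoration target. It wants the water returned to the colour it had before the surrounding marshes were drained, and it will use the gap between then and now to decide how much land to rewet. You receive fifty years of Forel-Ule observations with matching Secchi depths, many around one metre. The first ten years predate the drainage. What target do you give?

Most people would take the median of the first decade. But that assumes the observers could record whatever colour they saw. The scale comes in two sets, Forel for classes 1-11 and Ule for 12-21. With only the first aboard, class 16 water goes into the book at least five classes too low, or as a blank. You could end up paying to restore a green lagoon that never existed.

So pick out the turbid samples, starting with Secchi depths of 2 m or less. Find the share reaching 12 in years that clearly used both sets, and multiply it by each early year's number of comparable samples. Where you expect many high readings and find almost none, suspect a cap even if the logs are silent.

Now, drainage might really have browned the water, and green blooms can be turbid too. Compare periods at matching transparency, station and season. A ceiling lifting everywhere at once, with transparency unchanged, points to equipment.

Exclude capped periods completely. If that removes your reference decade, tell the authority these colours cannot supply its target, and examine Secchi depth instead.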